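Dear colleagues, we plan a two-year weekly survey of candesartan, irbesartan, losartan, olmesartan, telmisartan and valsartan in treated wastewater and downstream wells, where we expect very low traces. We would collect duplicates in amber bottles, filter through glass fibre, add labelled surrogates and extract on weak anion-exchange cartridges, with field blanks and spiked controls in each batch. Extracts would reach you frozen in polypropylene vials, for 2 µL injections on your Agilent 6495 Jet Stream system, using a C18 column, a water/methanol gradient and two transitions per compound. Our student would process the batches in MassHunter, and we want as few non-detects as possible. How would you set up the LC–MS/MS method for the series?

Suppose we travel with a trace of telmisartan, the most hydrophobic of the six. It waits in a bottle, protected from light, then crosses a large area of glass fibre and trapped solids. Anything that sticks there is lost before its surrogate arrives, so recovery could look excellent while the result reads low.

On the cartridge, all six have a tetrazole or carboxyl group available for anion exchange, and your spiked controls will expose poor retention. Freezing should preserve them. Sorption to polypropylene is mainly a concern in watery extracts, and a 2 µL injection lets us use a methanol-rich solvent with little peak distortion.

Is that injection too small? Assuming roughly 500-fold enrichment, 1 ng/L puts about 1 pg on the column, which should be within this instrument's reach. The wells may hold much less, however, and then ionisation decides what we detect. All six protonate well despite their acidic groups, so positive mode suits them. But which additive yields the most ions? Formic acid is only a habit until tested. Ammonium fluoride can also strengthen protonated signals, perhaps by limiting sodium adducts, although the gain varies with compound and source. A day's comparison is cheap beside two years of missed traces.

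I would set up positive-mode MRM with 1 mM ammonium fluoride and take two precautions. First, confirm its advantage over 0.1% formic acid in well extracts spiked at about 5 ng/mL, flushing between additives and comparing each compound's area and weaker-transition signal-to-noise. Second, add the surrogates before filtration so that they track filter losses.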